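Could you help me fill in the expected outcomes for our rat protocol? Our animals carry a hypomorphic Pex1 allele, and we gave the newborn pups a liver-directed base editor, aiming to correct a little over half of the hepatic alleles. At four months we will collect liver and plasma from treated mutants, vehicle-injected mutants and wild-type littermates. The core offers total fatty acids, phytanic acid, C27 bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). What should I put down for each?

Put down roughly no reduction for C26:0-LPC, in liver as well as plasma, even if editing works well. It is tempting to have it follow total C26:0, but that assay hydrolyzes lipids and sums their chains. The LPC is a minor pool with its own supply and removal, and it can stay high while the sum falls.

Predict near-normal total C26:0 in liver and only a mild drop in plasma. Phytanic acid comes from food and should normalize in both. Hepatic C27 intermediates should also normalize, since hepatocytes make and process them. Use these responsive markers as your efficacy endpoints.

Divide each liver so that all assays describe the same rats. Wherever the control groups differ, report (untreated − treated) / (untreated − wild type) with a confidence interval. Suspect poor correction only if editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids also disappoint.

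These forecasts rest on limited mouse evidence, so let your littermate controls show whether they hold in rats.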